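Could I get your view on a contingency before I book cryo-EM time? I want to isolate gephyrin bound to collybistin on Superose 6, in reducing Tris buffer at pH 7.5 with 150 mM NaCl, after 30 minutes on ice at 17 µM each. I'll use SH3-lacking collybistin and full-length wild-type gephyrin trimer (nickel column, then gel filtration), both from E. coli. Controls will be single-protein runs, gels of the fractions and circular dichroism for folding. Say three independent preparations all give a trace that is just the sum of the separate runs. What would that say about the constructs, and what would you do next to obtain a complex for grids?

Three additive traces would convince me that the result is reproducible, but all three preparations would share the same selection steps. Removing the SH3 domain should relieve collybistin autoinhibition, and full-length gephyrin contains the binding region, so neither sequence is an obvious culprit. Circular dichroism would argue against gross misfolding, the fraction gels would expose proteolysis, and the buffer is mild.

What catches my attention is the word trimer. Gephyrin trimerises through its G domain, while its E domain can dimerise and link trimers into larger assemblies. Collybistin binds in the E-domain region. If binding depends on that higher assembly, collecting only the trimer peak could discard the competent material every time, leaving a well-folded protein that passes every control. I cannot establish that from these facts, but it is a risk that repetition would never reveal.

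The other serious possibility is rapid dissociation. The starting concentration of 17 µM falls considerably on Superose 6, and the partners are continuously separated, so a real complex of micromolar affinity could vanish. Longer incubation would not fix that. Missing eukaryotic modifications are also conceivable, but changing expression host is an expensive first response while these two explanations remain open.

I would therefore take an additive trace to mean only that this trimer fraction forms no complex stable enough to survive the column. It would not justify redesigning either construct.

My plan is to keep the soluble gephyrin fractions eluting ahead of the trimer during purification, and compare them with the trimer at equal subunit concentration, using the same collybistin mixing experiment and single-protein controls. I would judge binding by collybistin moving into earlier fractions on the gels, since a large assembly may barely shift. If a larger species carries collybistin, that is the material to take towards grids. If neither does, I would titrate both pools in an equilibrium binding assay, moving to mild crosslinking if binding is detectable and to eukaryotically expressed gephyrin if it is not. Book the microscope once you have a complex.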